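Intact-looking muscle in steroid-treated zebrafish larvae is easily misread as healthy muscle. The fibres are fragile, but resting larvae probably swim too little to tear them. Warming the larvae to provoke swimming reveals the weakness.

Likewise, activating spinal astrocytes makes male rats sensitive to touch when they are dosed awake, but can fail under anesthesia, probably for lack of touch and movement. Each effect seems to need an accompanying challenge or signal.

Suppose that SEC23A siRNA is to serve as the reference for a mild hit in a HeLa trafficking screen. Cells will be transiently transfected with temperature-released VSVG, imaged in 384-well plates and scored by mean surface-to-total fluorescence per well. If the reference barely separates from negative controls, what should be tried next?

The score is dominated by unchallenged individuals, in which lost reserves go unnoticed. Modest expressers correspond to the resting fish and anesthetized rats, so a sound reference could be rejected. Here, however, the challenge need not be imposed, because bright cells already bear it.

SEC23A depletion reduces transport by roughly 30% in high expressers but only 10% in the rest, probably because SEC23B suffices at modest loads. Before changing the siRNA, rescore the images by expression class, retaining the brightest healthy cells. Take the top fifth of controls as high, halve the remainder, and share these boundaries across conditions. Report each class separately, imaging enough wells to obtain 50 to 100 cells per class, condition and replicate.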